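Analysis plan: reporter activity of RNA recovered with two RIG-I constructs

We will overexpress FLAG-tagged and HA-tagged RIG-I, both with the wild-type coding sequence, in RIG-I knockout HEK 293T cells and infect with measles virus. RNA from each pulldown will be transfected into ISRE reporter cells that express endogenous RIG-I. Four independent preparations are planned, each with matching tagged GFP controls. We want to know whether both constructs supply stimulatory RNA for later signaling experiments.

The primary analysis will compare each RIG-I pulldown with its matching GFP control at equal RNA mass. Each well of a 24-well plate will contain 2.5×10^5 reporter cells and receive 250 ng, with readings taken at 24 hours. We will average technical wells, calculate log fold induction over GFP for each preparation, and report the mean and confidence interval across preparations.

We expect clear induction. Plentiful RNA that fails to stimulate is a known problem with overexpressed E373Q, the hydrolysis-deficient mutant, in this same cell and virus system. Both of our constructs are wild type and hydrolyze ATP, and overexpressed wild-type RIG-I recovers stimulatory RNA from these infected cells. We therefore will not add dilution series, mixing experiments or viral RT-qPCR to account for a loss of activity.

Signal above the GFP control will be read in the ordinary way, as evidence that the construct recovered stimulatory RNA. Protein recovery and RNA yield will be recorded as routine quality measures. Each construct that consistently exceeds its control will be carried forward to the signaling experiments.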